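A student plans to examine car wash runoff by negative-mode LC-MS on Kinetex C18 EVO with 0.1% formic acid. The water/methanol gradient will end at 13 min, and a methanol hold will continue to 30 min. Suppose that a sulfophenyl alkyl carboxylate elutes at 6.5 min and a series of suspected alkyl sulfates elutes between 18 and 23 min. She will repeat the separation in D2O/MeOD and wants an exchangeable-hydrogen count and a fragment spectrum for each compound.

Question 1. Which of her normal retention times can she reuse?

She can reuse 6.5 min with a 0.4 min window, checking by hand if no match appears. Compounds within a fast gradient typically shift by a few tenths of a minute or less, and sulfophenyl alkyl carboxylates show no large shift. She cannot assume the same for the alkyl sulfates. On this column, long-tailed anionic surfactants that ordinarily elute in the hold can appear up to about 10 min earlier in D2O/MeOD, compressed into sharper, taller peaks near the gradient's end. Narrow windows at 18 to 23 min could miss the whole series. The reason for the movement has yet to be settled.

Question 2. How should she build the late part of her schedule?

She should first run dodecylbenzenesulfonate and a late-eluting neutral compound in both eluents, with unscheduled full scan and the full hold. Extracting their predicted masses across all 30 min shows how far each moves, and she should repeat this for each fresh MeOD lot. If the surfactant elutes earlier, the first thing to try is acquiring and matching all late peaks from 13 − 2 = 11 min to beyond their normal times, perhaps to 25 min. She should look first between 13 and 16 min. Because this window is unproven, she should adjust it to her standards.

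Question 3. If nothing appeared at 18 to 23 min in the deuterated run, how would she find the series?

She would search the full-scan data by mass, using the ordinary m/z values. Each alkyl sulfate in its acid form has one exchangeable hydrogen, and ionization removes the deuterium that replaces it, so the anion's mass is unchanged. Following homologues spaced by 14.016 in m/z helps her assign peaks that have crowded together. She should extend that search back to before the gradient finishes, then schedule MS/MS at the times where she finds them.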